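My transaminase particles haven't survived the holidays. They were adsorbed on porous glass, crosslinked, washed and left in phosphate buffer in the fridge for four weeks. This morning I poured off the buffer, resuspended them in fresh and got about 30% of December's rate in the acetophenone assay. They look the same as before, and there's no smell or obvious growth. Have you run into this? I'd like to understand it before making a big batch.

My best bet is loss of the PLP cofactor, a common problem with transaminases stored in plain buffer. PLP slowly dissociates, and you would have poured it away this morning. The enzyme without its cofactor is also less stable, so some of the loss may be permanent.

Incubate a portion in buffer at pH 7.5 to 8 with 1 mM fresh PLP and a few millimolar pyruvate, in the dark, for two hours at room temperature or overnight in the fridge. The pyruvate converts any cofactor left in the amine form back to PLP. Rinse, then assay with about 0.1 mM PLP alongside an untreated portion. If the rate climbs substantially, you have your answer. If your assay already contains PLP, this explanation is less likely, but rebinding can be slow enough to make the soak worthwhile.

Next most likely is leaching, since light crosslinking can leave subunits unattached and phosphate can weaken adsorption to glass. If you still have the old buffer, test it for protein and for activity with PLP added. Otherwise, compare what SDS sample buffer releases from old and freshly made particles, treating that as a rough guide. The fix is firmer crosslinking or covalent attachment to an epoxy carrier.

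If the protein is still there and PLP does nothing, it has probably inactivated in place. If you used glutaraldehyde without quenching, leftover reactive groups could have kept modifying it for weeks. Use less next time and quench with 0.1 M Tris or glycine for 30 to 60 minutes. Before concluding that, check the assay with fresh reagents and some soluble enzyme, since your solutions have had a holiday too.

For the big batch, keep 0.1 to 1 mM PLP present during loading and storage, and protect it from light. First store small portions with and without PLP, plus one with PLP and 20% glycerol, and assay weekly. If none holds up, freeze the soluble enzyme and immobilise it as needed.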